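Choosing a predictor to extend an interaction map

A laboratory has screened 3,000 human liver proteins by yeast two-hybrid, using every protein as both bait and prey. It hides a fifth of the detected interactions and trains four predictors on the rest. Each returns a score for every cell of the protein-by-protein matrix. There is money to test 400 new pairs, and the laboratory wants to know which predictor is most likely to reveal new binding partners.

Ranking the whole matrix mixes two tasks. Its diagonal holds self-pairs, which can be positive tens of times more often than other pairs. A model that favors them can lead on hidden interactions while finding almost no partners. It can lead at the bench too, because real homodimers confirm.

Begin by counting the self-pairs in each model's top 400 and among its hits. With N proteins, S self-interactions and E other interactions, compare S/N with E/[N(N−1)/2]. Their ratio estimates the reward for simply guessing the diagonal.

Then make the deciding comparison. Remove the diagonal and training pairs from all candidates, and remove self-interactions from the hidden positives. Take a new top 400 and recompute precision and the area under the precision-recall curve. Include a baseline that scores each pair by multiplying its proteins' training degrees, or numbers of known interactions.

Evaluate the diagonal separately, against random and degree-ranked self-pairs. A lead that vanishes after masking reflects homodimer prediction. Draw the 400 experiments from the model that does best off the diagonal.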